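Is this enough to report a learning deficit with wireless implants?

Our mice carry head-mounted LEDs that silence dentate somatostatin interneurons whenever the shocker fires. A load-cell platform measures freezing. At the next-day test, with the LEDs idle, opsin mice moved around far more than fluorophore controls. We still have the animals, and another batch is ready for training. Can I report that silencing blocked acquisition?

Switch the LEDs back on during testing, in both the conditioning box and a distinctly novel one, before reporting that. Silencing these interneurons disinhibits some principal cells and probably favors their entry into the memory. Retrieval may then require the same silencing, which your idle LEDs never supplied.

You need both boxes because somatostatin silencing can evoke freezing in an unfamiliar place, whereas some manipulations, on limited evidence, restore it only in the original one.

1. Before conditioning the new batch, record three minutes off and three on to see whether silencing alone causes freezing. Add an opsin group shocked without light.
2. Test about 24 hours after training, without shocks. Counterbalance box order. Keep your natural recall test, placing it afterward or counterbalancing its position. You can retest the existing mice too, noting their longer delay and previous test.
3. In each box, record two minutes off so that generalized freezing settles.
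4. Give three minutes of light through the same implant, at the training wavelength and power. Any rise should begin within about a minute.
5. Finish with two minutes off to see whether freezing falls.
6. For each mouse and box, calculate percent freezing under light minus percent freezing in the first off period. Compare with identically treated fluorophore controls, and plot 30-second bins.

A reversible rise in either box, confined to opsin mice that had light paired with shock, means a memory formed. It need not include the context, since silencing could itself be the cue. A rise only in the conditioning box suggests that both state and context are needed, though natural recall can mask effects there and silencing can disrupt recall. A rise without pairing suggests a direct behavioral effect. Poor recall everywhere, with verified silencing and controls that learned, is consistent with impaired formation or consolidation but does not prove it.

Labs have had mixed outcomes, so check this with your own implants.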